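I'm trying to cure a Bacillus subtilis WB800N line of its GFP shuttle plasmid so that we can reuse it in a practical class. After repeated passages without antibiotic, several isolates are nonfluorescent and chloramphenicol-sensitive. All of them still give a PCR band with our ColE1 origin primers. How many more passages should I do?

They may already be cured. WB800 and WB800N have pBR322-derived DNA in the chromosome, including ColE1, bla, partial tetA and cat (neo-disrupted in WB800N), so further passaging should not remove that band. Shuttle vectors can also recombine there, meaning that even resistance need not indicate free plasmid.

Miniprep your isolates after lysozyme treatment, alongside never-transformed WB800N and a known plasmid carrier. Compare uncut and digested DNA, and amplify a vector-GFP junction. Keep isolates matching the untransformed control, provided the carrier tests positive. For class, a clean host such as KO7 is simpler.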